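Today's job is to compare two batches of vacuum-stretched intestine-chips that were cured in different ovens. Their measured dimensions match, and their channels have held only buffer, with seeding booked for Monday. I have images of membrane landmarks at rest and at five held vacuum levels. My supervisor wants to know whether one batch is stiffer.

Could still images miss anything relevant? They can when the target is a soft epithelium, which may slow recoil without visibly altering stretch. Timing recovery against a cell-free baseline can help there, although reports are mixed and I would verify it locally.

These chips have never held cells, however. The PDMS itself is my target, and its stiffness sets the steady stretch. I will plot strain against pressure, check linearity and compare batch slopes against the variation among chips. With matching geometry, the batch with the shallower slope is stiffer.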